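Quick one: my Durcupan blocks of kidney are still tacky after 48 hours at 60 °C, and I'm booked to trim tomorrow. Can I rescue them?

Probably, yes. Put them back in the oven now at 70 °C overnight, out of their moulds if they release without distorting. Check the shelf temperature with a separate thermometer, and let the blocks cool for an hour before judging them, because warm epoxy feels softer. A fingernail should leave no dent.

Shave a spare block with a razor to see which problem you have:

- If it's slightly soft throughout, the likeliest cause is slow curing from a cool oven or old or insufficient accelerator. Extra heat usually works, though it may take another 24 to 48 hours.
- If it's hard beneath a tacky skin, moisture has probably affected the surface. Trim that away and carry on.
- If it's gummy or streaky and heat changes nothing, suspect wrong proportions or poor mixing. It will probably need re-embedding.
- If only the kidney is soft, water or solvent remained, or infiltration was incomplete. Heat rarely fixes this, but the tissue edges may be usable.

Tomorrow, trim your least valuable block first. If it gives clean, firm shavings, go ahead. Slightly soft blocks often cut acceptably with a small face and sections of 90 to 100 nm. Try a glass knife first, and rebook if the resin smears, since it will foul a diamond.

As a last resort, cut away the surrounding resin and soak the tissue in several changes of propylene oxide in the hood. Reinfiltrate with 1:1 solvent and fresh resin for a few hours, then pure resin overnight, and cure for 48 to 72 hours at 60 °C. A common Durcupan ACM mix is 10 g A, 10 g B, 0.3 g C and 0.3 g D, stirred thoroughly. Wear gloves with the tacky blocks, as uncured epoxy is a skin sensitiser.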